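A psychologist would naturally assume that someone who often picks the poorer of two options is exploring. After the rewards are reversed, however, the poorer option is usually the old favourite. A person with stubborn habits keeps choosing it, and earns a high exploration score without being any more curious.

Likewise, short strides in a mouse with a compressed spinal cord suggest weakness. Yet mice that are more sensitive to pain can walk worse while swimming better, probably because they guard their paws. In both cases, the groups differ in a second trait that can move the score.

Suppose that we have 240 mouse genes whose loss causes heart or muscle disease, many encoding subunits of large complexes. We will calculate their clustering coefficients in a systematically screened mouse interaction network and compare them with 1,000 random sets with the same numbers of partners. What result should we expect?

These groups differ in their cellular jobs as well as in disease involvement, and whatever feeds a score can pass for the property under test. Clustering corresponds to the stride length, and complex membership to the pain. Subunits bind one another, so expect high clustering that could be wrongly credited to disease. In mice this is a suspicion, carried over from human networks, and it needs checking.

Disease genes gather in functions with their own network positions, and neither systematic screening nor equal partner counts removes that. No separate test like swimming is available here, so change the controls. Choose several dozen broad Gene Ontology process terms, and draw 240 annotated non-disease genes. Since each gene carries several terms, match by swapping one gene at a time, accepting only swaps that reduce the summed squared differences from the disease set's term counts. Build 1,000 sets independently and report both comparisons. Only an excess over the matched sets goes beyond annotated function.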